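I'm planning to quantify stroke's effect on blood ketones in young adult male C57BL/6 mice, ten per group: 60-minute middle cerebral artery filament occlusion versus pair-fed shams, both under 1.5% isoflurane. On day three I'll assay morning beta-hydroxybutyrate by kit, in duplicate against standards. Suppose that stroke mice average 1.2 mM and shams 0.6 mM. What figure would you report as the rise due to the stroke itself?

The obvious figure is the difference between the groups, 1.2 minus 0.6, which is 0.6 mM, or a doubling.

What could undo that is food intake. Mice often eat poorly for several days after an hour of filament occlusion, and fasting alone can take a mouse's beta-hydroxybutyrate above 1 mM. If your shams were eating freely, I couldn't tell how much of the difference was stroke and how much was hunger, and it could even be all hunger.

But your shams are pair-fed, so they get only what the stroke mice eat, and the shortfall is already in both groups. Their value fits that, since freely fed mice usually sit at roughly 0.1 to 0.3 mM, and 0.6 mM looks like the mild ketosis of restricted feeding. Subtracting the sham value takes out that contribution, along with the shared effects of isoflurane and surgery. A further correction for underfeeding would count it twice.

Could matching the amount of food still leave a difference in when it is eaten? Somewhat, because hungry pair-fed mice tend to finish their ration quickly. With the usual evening ration, though, that leaves the shams fasting longer before a morning sample, which would raise their ketones and narrow the gap. It gives me no reason to think that poor eating has produced the excess in the stroke group.

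So the simple subtraction holds. I'd report that stroke raised morning beta-hydroxybutyrate on day three by 0.6 mM, about twofold, over pair-fed shams, and give the 95% confidence interval for that difference using the ten mice per group, with each animal's duplicates averaged. That 0.6 mM is your estimate of the rise due to stroke beyond the effect of eating less.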